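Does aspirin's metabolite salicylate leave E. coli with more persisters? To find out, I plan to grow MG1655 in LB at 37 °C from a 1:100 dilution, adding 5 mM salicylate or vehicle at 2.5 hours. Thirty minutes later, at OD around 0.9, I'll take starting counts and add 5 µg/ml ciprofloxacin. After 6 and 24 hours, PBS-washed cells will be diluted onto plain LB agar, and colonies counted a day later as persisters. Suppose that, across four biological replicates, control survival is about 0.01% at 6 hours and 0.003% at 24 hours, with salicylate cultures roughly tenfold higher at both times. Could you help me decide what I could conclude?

Let's start with what a persister assay was built around: antibiotic-sensitive bacteria such as laboratory E. coli, given a dose that kills the bulk and then allowed to recover without drug. It relies on the dose being overwhelming and on the survivors being genetically sensitive. We should check both.

Could our colonies be resistant mutants? At roughly 5 × 10⁸ starting cells per ml, 0.003% survival means about 15,000 per ml, so mutants would need to number in the thousands to matter. Single-step gyrase or efflux mutants arise at very roughly 10⁻⁸ to 10⁻⁷, giving us tens at most. Moreover, 5 µg/ml is about 300 times the usual MIC, well beyond what one mutation protects against. Our counts also fall between 6 and 24 hours, whereas a resistant population should grow. We can set mutants aside.

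Does salicylate undermine the dose? It induces the mar response, increasing efflux and reducing porin entry, but that typically raises the MIC only a few-fold. We would still be many tens of times above it. Consistent with that, 99.9% of the treated cells die by six hours, and both groups then decline by only about threefold over eighteen hours. We have rapid killing followed by a slow tail, with salicylate raising the height of that tail. Because the cultures were identical until thirty minutes before dosing, and each has its own starting count, density differences should also be modest.

So we could conclude that salicylate increases the ciprofloxacin persister fraction of MG1655 about tenfold under these conditions, to roughly 0.1% at 6 hours and 0.03% at 24 hours. We should state that salicylate was present both before and during killing. The experiment leaves open whether it acts through slower growth, efflux or another route, and whether the effect extends to other antibiotics.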